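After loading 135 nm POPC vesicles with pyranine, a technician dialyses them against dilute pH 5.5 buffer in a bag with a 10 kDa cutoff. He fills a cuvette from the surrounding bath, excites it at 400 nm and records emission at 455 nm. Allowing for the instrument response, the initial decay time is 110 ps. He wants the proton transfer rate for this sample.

Excited protonated dye is lost by transfer at rate k and by ordinary decay with τ ≈ 5.5 ns. Initially, therefore, dI/dt = −(k + 1/τ)I, which gives k = 1/t₀ − 1/τ for decay time t₀.

For dye enclosed in phosphatidylcholine vesicles, limited evidence suggests about half the bulk rate, probably from membrane interaction, and external dye masks this. However, vesicles cannot cross the dialysis bag, so his bath sample contains only free dye. The ordinary calculation applies: k = 1/0.110 − 1/5.5 ≈ 9 ns⁻¹. He can report that bulk value.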